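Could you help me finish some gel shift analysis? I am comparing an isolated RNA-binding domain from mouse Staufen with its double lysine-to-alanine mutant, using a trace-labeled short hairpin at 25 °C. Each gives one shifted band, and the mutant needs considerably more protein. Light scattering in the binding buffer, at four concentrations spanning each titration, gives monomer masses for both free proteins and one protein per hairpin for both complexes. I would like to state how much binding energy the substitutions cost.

Fit both titrations to the ordinary single-site equation and convert the Kd ratio into an energy. That comparison becomes misleading when disabling a domain in a self-associating protein changes its assembly, so that a mutant multimer is compared with a wild-type monomer. Your light scattering shows monomeric proteins and 1:1 complexes throughout the relevant range, so you can proceed with the data you have.

1. Measure the free and shifted signal in every lane from an unsaturated image, and subtract local background. Calculate the bound fraction as f = shifted/(shifted + free).

2. Fit f = fmax[P]/(Kd + [P]) separately for each protein, where [P] is free protein and fmax is the plateau. Total protein can stand in for free protein provided the hairpin concentration is well below Kd. If it is not, use the quadratic binding equation.

3. Inspect the fitted curves, particularly the mutant's. The points should cover both sides of the midpoint and approach a plateau. If the mutant never gets near saturation, give a lower limit for its Kd.

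4. Calculate ΔΔG = RT ln[Kd(mutant)/Kd(wild type)]. At 25 °C, RT is 0.592 kcal/mol, so each tenfold loss of affinity costs about 1.4 kcal/mol. A positive value means that the mutant binds more weakly.

5. Fit independent titrations separately and find the mean and standard error of ln Kd for each protein. Square the two standard errors, add them, take the square root and multiply by RT to obtain the uncertainty in ΔΔG.

6. Report both Kd values, the energy difference, the buffer and the temperature, and cite your measured masses as the basis for the binding model.

You can describe the result as the cost of replacing those two lysines for binding to this hairpin, because both constants refer to the same kind of reaction.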